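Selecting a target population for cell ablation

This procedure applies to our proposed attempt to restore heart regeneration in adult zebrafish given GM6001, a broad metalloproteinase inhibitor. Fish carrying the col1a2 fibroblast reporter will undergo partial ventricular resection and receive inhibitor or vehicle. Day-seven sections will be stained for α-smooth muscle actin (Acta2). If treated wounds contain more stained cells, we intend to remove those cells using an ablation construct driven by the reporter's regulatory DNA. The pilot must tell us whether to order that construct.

The cells would be chosen by one marker and killed through another. In resected adult zebrafish hearts given GM6001, the extra non-vascular Acta2-positive cells lack the col1a2 reporter, so expect this construct to miss them.

1. Image Acta2, reporter and a nuclear dye together in a few uninjured, vehicle and inhibitor hearts at day seven. Separate stains cannot show overlap.
2. Score about 650 lower-ventricle cells per heart. Use vessel walls to confirm staining, but omit them from counts because their smooth muscle is normally positive.
3. Assess fibroblasts separately, since they respond to resection without detectable Acta2 induction. Against uninjured controls, count reporter-positive cells at days three and seven, and measure the activation genes postnb and fn1a/b in fibroblasts plus epicardium, the heart's covering.
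4. For Acta2-positive cells lacking reporter, first try tcf21 (fibroblasts and epicardium) and fli1a (vessel and heart lining). They are probably not fibroblasts, though the reporter could overlook some, and their role in scarring is unresolved.
5. Hold the order until you have a driver that demonstrably labels the cells you want removed.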